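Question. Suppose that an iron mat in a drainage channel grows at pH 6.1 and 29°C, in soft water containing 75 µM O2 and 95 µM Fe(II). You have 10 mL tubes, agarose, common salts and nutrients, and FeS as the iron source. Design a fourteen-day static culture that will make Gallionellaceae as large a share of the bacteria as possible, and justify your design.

Model answer. A static culture fed from opposite ends is chemically uneven, and its inhabitants need not stay where they are put. Selection acts wherever they finish up. A vessel can therefore contain the right conditions and still enrich poorly, because the target organism collects somewhere else.

Gallionellaceae produce dense oxides and probably settle with them. In liquid over a level plug, this delivers them to the FeS surface, where oxygen is close to zero. Suspending them in semisolid medium gives only about 10–30 µM O2 and very little Fe(II), and the agarose may feed heterotrophs. Both designs are likely to leave the target a minority.

The tube should instead have an FeS-free shelf on which field chemistry is reproduced. Prepare medium with the channel's Na, K, Mg and Ca, since standard mineral medium enriches less well, and match pH and alkalinity after autoclaving. Set a base of 1–2 mL containing 0.5% agarose. Tilt the tube 45° and set 0.5–0.8 mL of FeS in 1.3% agarose to one side, leaving base exposed. Add 4 mL of liquid and retain an air headspace, because oxygen declines with depth. Verify shelf O2 by microelectrode and Fe(II) colorimetrically in uninoculated tubes. Then inoculate with 100 µL of 10^-4 to 10^-6 mat dilutions, incubate in darkness at 29°C, and harvest from the shelf.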